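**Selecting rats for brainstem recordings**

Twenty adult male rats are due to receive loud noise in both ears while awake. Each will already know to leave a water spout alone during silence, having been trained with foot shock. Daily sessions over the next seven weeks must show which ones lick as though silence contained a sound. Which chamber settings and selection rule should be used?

Leave the mild training shock on, for at most half of silent licks and ten shocks per session. Switching it off to preserve tinnitus-like licking is unnecessary, because that licking survives in many rats while shams stay suppressed. Spaced, shock-free testing sends even shams over the baseline cutoff, though the evidence is sparse. Add trained shams with identical shock rules and test days. In weeks five to seven, select rats consistently above the cutoff in any frequency band, provided the shams remain within it. If they don't, select against the time-matched sham range.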